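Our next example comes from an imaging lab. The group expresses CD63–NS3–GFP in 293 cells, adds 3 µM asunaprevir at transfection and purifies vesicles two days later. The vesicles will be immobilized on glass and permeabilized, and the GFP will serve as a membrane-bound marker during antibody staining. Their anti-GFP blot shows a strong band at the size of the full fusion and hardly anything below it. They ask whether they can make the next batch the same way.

You would drop the asunaprevir if you needed soluble cargo, because protein loaded under the drug stays tethered after purification, and warming does not release it. But look at what this GFP is for. It has to remain on the membrane after permeabilization, when free GFP could wash away. Nothing here depends on later cleavage, and the full-length band is exactly the product they need. They should keep the 3 µM asunaprevir, purify as before, confirm the fusion band in the new batch and go ahead with staining.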